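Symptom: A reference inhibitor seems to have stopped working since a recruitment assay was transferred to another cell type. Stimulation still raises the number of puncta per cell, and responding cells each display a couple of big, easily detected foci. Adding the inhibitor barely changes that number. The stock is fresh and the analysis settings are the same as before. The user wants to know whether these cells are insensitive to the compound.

Punctum number follows recruitment only when extra protein creates extra objects. Large foci can lose much of their protein and still be detected, so counts may register stimulation yet overlook partial inhibition.

Remedy: Reanalyze the existing images, after confirming that the segmentation accepts large clusters. Take total punctum area per cell and relative intensity as your primary measures. Relative intensity is a cell's mean punctum signal divided by its mean cytoplasmic signal outside the puncta. Give cells without foci an area of zero, omit their ratio, and state how common they are.

Interpretation: A drop in both measures with steady counts points to less recruitment at that time. Exclude cell loss and changes in the clustering of the target organelle, then confirm over several doses and independent plates. Revisit the imaging time as well, since the new cells may respond more slowly.

Support for this remedy comes from few compounds and cell lines. Verify it locally by checking that a weaker stimulus gives intermediate values.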